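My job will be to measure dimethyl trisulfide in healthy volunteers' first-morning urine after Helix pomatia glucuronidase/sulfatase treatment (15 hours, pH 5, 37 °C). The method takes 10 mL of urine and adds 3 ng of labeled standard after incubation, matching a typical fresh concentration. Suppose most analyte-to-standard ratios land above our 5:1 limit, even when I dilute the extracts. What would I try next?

The method carries a number from before a treatment over to after it. That can seem safe when the analyte doesn't look like a reaction product, but looks can't exclude sources hidden in a complicated sample.

With no conjugation site, the trisulfide has evidently been assumed to stay constant. If it rises, I'm short of standard, and diluting an extract can't help because both compounds are diluted together. I could waste days blaming the instrument.

And it does rise, about sixteenfold under these conditions, for reasons nobody has established. I need a spike based on that measured behavior. I'd digest new 10 mL aliquots and add 48 ng after incubation, starting with several donors and adjusting toward 1:1. I'd run enzyme-only and enzyme-free controls alongside, and keep spare urine for people who need a different spike.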